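A hasty reader takes a blank region on a brain activation map for idle tissue. With simultaneous EEG, however, the equipment can dim the image enough that the software excludes real cortex before testing it.

Similarly, someone listing the phosphorylation sites seen by a motif antibody may accept only complete motif matches. The antibody also binds partial ones, so the list is too short. In both, a rigid criterion decides what gets examined.

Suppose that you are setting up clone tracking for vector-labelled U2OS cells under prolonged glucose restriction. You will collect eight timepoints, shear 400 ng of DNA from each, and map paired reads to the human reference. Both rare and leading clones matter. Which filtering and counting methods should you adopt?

A read filter is such a criterion, and will undercount any class that consistently misses it. Like the dimmed cortex or partial motif, one integration's reads can fall short as a group, probably because their flank differs from the reference. A 95% whole-read BLAT cutoff can thus erase the leading clone and exaggerate the rest.

1. Align with BWA-MEM without an identity cutoff.
2. Require high mapping quality, 60 aligned bases and an exact match for three bases beyond the vector.
3. Count unique molecular identifiers from the linker, with raw reads as a check. Even corrected shear-length counts understate dominant clones.
4. Test all thresholds for dropout on known clones and their dilutions, then hold them constant across timepoints.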